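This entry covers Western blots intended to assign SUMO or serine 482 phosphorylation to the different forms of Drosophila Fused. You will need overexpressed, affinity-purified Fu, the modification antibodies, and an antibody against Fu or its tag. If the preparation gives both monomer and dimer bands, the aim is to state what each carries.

The SDS-resistant dimer conceals both modifications, so probing it directly gives a false negative. Its pT158/S159 epitope stays detectable and therefore cannot vouch for the others.

1. Resolve the protein by SDS-PAGE and excise the dimer by reference to size markers. Otherwise, monomers freed later will be indistinguishable from the original ones.
2. Electroelute and concentrate it, to recover enough protein in a loadable volume.
3. Keep it in 2× SDS loading buffer for 4 to 8 days at −18°C. This is the essential step, because conversion to monomer exposes the epitopes. Extended boiling is not a proven substitute.
4. Load equal aliquots of intact and converted dimer in adjacent lanes, and probe for the modification and for Fu, so that signal can be related to protein.
5. Accept the pair only if the Fu blot shows dimer in the intact lane and monomer in the converted lane. A gain in modification signal per unit of Fu then reflects masking.
6. Record the dimer's modification state from the converted lane.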